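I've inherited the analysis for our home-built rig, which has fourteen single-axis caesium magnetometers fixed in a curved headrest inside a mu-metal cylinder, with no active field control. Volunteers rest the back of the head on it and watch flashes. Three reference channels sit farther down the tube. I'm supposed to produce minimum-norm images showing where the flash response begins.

Regressing out the references may leave considerable uniform interference, so I'll follow it with first-order homogeneous field correction. I'll stack the unit sensing directions into N, apply I − N pinv(N) to recordings and lead field alike, and invert at rank eleven. My instinct objects, since perhaps half the measured response will vanish too. But what matters is whether the noise shrinks more. I'll run identical trials both ways and divide the absolute baseline-to-peak change by the baseline standard deviation. If correction raises that across volunteers, with believable occipital maxima, I'll adopt it.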